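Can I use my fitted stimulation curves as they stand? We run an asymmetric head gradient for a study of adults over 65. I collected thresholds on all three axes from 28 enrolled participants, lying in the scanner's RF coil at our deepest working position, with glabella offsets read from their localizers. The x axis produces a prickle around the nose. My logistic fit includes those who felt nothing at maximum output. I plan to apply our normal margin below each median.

Yes, go ahead.

The time to distrust a face-stimulating x threshold is when it has been carried over from a bench setup, or from people older than those you will scan. An unimaged head may sit too far toward the feet, and both that displacement and age raise x more than the other axes. The resulting limit can be too generous even when y and z look fine.

You, however, measured x on your own participants in the scanner, at an imaged position matching your deepest use. Their age is appropriate because they are the population the limits will serve. There is no transfer to correct for, and an extra reduction would sacrifice performance needlessly.

For each axis, take your fit, logit(P) = β0 + β1τ + β2G, where τ is zero-to-peak rise time and G is amplitude. Calculate G50 = −(β0 + β1τ)/β2 across the rise times tested. Then apply your normal margin, bearing in mind that half of people feel G50. Record the age range and insertion depth beside the finished limits.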